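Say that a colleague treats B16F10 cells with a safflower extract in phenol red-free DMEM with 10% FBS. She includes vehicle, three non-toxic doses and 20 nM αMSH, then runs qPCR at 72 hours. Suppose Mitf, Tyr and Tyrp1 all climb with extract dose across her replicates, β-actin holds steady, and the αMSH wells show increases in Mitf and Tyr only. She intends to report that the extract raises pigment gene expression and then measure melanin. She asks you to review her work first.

All three transcripts rise with the extract as the only treatment, and that settles how to read this experiment.

The known trap in B16F10 monoculture concerns negative results. An extract that stimulates melanogenesis can leave these genes unmoved at 72 hours, and raise them only when a trace of αMSH or keratinocytes are supplied. A flat result would therefore have called for a retest. Hers is positive, so there is no missed response to recover. Plain monoculture is the right test of whether an extract raises these transcripts by itself, and she needs neither added hormone nor a second cell type.

She should finish the work as she intended.

1. She can accept the positive control. The response to 20 nM αMSH is judged by Mitf and Tyr, and Tyrp1 may stay level in a sound assay.
2. For each sample and gene, she should subtract the β-actin Ct from the target Ct to obtain ΔCt.
3. She should subtract the mean vehicle ΔCt from each treated ΔCt to obtain ΔΔCt, and calculate fold change as 2^(−ΔΔCt). Vehicle is the right baseline because the extract is the only thing that differs between those wells.
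4. She should present each gene at each dose, showing the spread among independent replicates.
5. For her planned melanin measurement, she should treat cells for 3–5 days in the same medium. She should read the medium at 405 nm and subtract matching cell-free extract blanks, so that the extract's own color is not counted as pigment.
6. She should dissolve the cell pellets in 1 N NaOH with 10% DMSO at 80°C for two hours, read them at 405 nm and normalize to protein.

Her design and interpretation are sound. She should report that safflower extract by itself raises Mitf, Tyr and Tyrp1 mRNA in B16F10 cells at 72 hours, and go on to the melanin assay.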